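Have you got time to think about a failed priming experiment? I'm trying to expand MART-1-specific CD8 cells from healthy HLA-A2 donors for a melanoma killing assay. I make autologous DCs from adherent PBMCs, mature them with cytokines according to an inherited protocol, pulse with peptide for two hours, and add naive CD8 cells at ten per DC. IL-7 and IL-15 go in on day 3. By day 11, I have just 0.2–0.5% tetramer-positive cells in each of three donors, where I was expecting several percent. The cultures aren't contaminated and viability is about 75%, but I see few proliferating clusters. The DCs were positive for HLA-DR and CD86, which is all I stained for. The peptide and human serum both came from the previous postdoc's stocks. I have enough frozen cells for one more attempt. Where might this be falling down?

My best bet is the DCs. Immature ones also express HLA-DR and CD86, so maturation is unconfirmed. Check the inherited recipe: TNF alone matures incompletely, more so if IL-4 isn't washed out first, and PGE2 cocktails give little IL-12.

- For the DCs, I'd switch to 10 ng/mL LPS plus 100 IU/mL IFN-γ for 16 hours. Look for increased CD83 and CD80, and IL-12p70 in the supernatant.
- The peptide is next. Buy fresh MART-1 26-35 A27L analogue, since the native peptide binds HLA-A2 weakly and primes poorly. Pulse at 2 to 10 µg/mL, and confirm your donors are A*02:01.
- Culture support may also be limiting. Add 30 ng/mL IL-21 at setup, then 5 ng/mL each of IL-7 and IL-15 every two to three days from day 3. Use a proven AB serum lot.

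Before thawing your last cells, compare both maturation methods on any donor's monocytes, and test old against new serum on CD3/CD28-stimulated T cells. A borrowed MART-1 line would check both peptide and tetramer.

Then use four T cells per DC across several wells. Precursors start at roughly 0.1% or less, so you probably had some priming. If frequencies remain low, restimulate with pulsed cells, or tetramer-sort and expand them for the killing assay.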